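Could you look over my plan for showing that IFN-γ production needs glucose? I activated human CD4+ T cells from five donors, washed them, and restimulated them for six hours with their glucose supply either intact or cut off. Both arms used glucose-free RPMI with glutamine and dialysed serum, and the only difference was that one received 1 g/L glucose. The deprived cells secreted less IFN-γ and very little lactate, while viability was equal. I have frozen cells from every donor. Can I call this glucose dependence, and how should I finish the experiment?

Yes, the ordinary reading is sound, and you can finish with an add-back and a paired analysis.

Claims like yours run into trouble when the supply is cut with a glucose transporter inhibitor. In activated human CD4+ T cells, WZB117 can depress oxygen consumption from 1 µM, although full glycolytic blockade takes about 100 µM. Results vary between labs, so anyone using it should titrate against both pathways and be prepared to find no selective dose. Your arms differ only in the sugar you added. There is no drug to act on a second target, and any change in respiration is itself a consequence of removing glucose. You have no need for that titration.

Proceed as follows.

1. Thaw and activate each donor's cells as before, then wash them thoroughly in glucose-free medium.
2. Set up fed, deprived and add-back arms at equal viable cell density. Keep the glutamine concentration and the lot of dialysed serum identical.
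3. After the deprivation period, restore glucose to 1 g/L in the add-back arm. Change the medium in all three arms at that point, so that you collect cytokine over the same interval.
4. Measure IFN-γ, lactate and live cell number at harvest, and express secretion per live cell.
5. Average the replicate wells, then divide each donor's deprived and add-back values by that donor's fed value. Analyse the log ratios with the donor as the unit of replication, and report confidence intervals.

Your low lactate already indicates that glycolysis fell, and equal viability argues against cell death as the explanation. Recovery after add-back would show that the defect is also reversible. You can state that full IFN-γ production requires extracellular glucose under these stimulation conditions, with glutamine available.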